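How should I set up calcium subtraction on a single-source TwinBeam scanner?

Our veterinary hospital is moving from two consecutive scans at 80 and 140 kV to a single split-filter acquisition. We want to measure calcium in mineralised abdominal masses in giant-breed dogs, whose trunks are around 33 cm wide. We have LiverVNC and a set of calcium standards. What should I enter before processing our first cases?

**Best answer:** Your two images come from one beam filtered into two fairly similar spectra, so calcium's dual-energy ratio is only slightly above one. That leaves little margin, because calculated/true concentration ≈ (R_true − 1)/(R_effective − 1), with R_effective being the ratio the software actually uses.

LiverVNC adjusts your entry for body size as though it were iodine, which is too much for calcium. Split-filter ratios can decline with size, so the adjusted value may reach or cross one and turn mineral fully white or fully black. Your old protocol can trend upward instead, leaving calcium behind and underreading it by around a fifth in an abdomen.

Scan the standards in a dog-sized phantom and a smaller one. Plot low-energy against high-energy HU and compare the slopes, since these directions have not been established across scanners. Enter the dog-sized slope, **untick the iodine beam-hardening correction**, and pick basis materials matching the background. Then calibrate enhancement against concentration. After subtraction, every standard should resemble the calcium-free one. An upward drift with concentration means the ratio is too high.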